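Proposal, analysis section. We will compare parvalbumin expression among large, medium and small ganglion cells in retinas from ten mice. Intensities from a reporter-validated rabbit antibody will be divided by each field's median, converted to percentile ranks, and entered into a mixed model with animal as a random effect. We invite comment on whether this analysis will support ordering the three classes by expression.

Review. The classes being compared are also different environments for the probe. Normalization removes errors shared by everything in a field, and ranking tolerates distortions that preserve order. Neither corrects an error tied to the class itself.

Such an error is plausible here. Equally specific parvalbumin antibodies can render the same large ganglion cells weak or strong. The observation is unexplained and limited to one pair, but it means that your model could confidently put large cells last because of the reagent.

Even percentile ranks need confirmation by an independent antibody before they stand for expression. Please co-stain with one from a different host, ideally to a separate epitope. Cross-tabulate the two sets of ranks by thirds, and fit the model to each antibody separately. Claim an ordering only where directions match and the discrepancy is small relative to the class difference, and do not pool conflicting channels.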